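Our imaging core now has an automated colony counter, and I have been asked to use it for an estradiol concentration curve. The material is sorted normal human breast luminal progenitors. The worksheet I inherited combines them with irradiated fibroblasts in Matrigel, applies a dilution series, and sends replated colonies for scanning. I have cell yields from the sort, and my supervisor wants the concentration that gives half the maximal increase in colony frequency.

I should build this curve on densely seeded progenitors with no fibroblasts in the gels. Feeders lift the zero-dose frequency, so a roughly twofold hormone response can flatten to almost nothing. More precise counting cannot restore that range.

I'll begin by measuring input colony frequency and checking the counter against manual scoring. Each well of a 96-well plate gets 50 µL of phenol red-free, growth factor-reduced Matrigel and, once that sets, 50,000 progenitors. That density should maintain them, although uncultured cells or sparser seeding would need a survival pilot.

For the first seven days I'll use phenol red-free SF7 plus 100 µg/mL bovine pituitary extract. For the following seven, I'll drop the extract and apply the series at constant ethanol, including zero and 10 nM estradiol. I also need 500 nM fulvestrant, both alone and with 10 nM estradiol. I'll feed every two to three days, an untested default.

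Then I'll dissociate the gels, count viable cells, and replate all arms identically on feeders. I'll fit colonies per epithelial cell plated against concentration. For absolute expansion, I'll multiply final frequency by cells recovered and divide by the product of input frequency and cells seeded.

A zero-dose value far above input would warn me of background stimulation. Fulvestrant ought to cancel the gain. If it goes below vehicle, I'll consider toxicity and residual estrogen in the Matrigel.

Extra established gels will spend 48 hours in phenol red-free medium with 5% charcoal-stripped serum before 24 hours of hormone or vehicle. I'll assess PGR, GREB1, H19 and ESR1 jointly, perhaps adding a sample on treatment day seven. PGR is commonly induced, yet I won't fail a batch just because it and TFF1 stay level.

This rests on sparse evidence, and labs don't all agree. I'll test it with a parallel curve containing 200,000 feeders per well at unchanged epithelial density.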